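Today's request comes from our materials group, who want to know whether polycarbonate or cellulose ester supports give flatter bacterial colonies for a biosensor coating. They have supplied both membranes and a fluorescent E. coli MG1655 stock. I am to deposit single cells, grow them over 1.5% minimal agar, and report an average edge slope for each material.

I cannot count on the agar to stop swimming, because the cells will be on the membrane. On PVDF, motility makes colonies asymmetric and variable, and here it could masquerade as an effect of the support on growth. Flagella are not part of our question, so I will delete *fliC* and use that strain on both materials, keeping its adhesins intact. Whether these membranes behave like PVDF is untested. I will therefore image the stock and the deletion on each at 24 hours, and average slopes only where they agree around the colony.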